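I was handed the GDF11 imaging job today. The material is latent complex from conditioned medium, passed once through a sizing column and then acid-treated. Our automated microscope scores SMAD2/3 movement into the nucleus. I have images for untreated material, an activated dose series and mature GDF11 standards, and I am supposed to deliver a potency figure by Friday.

Nuclear SMAD won't tell me which ligand sent it there. An acid-awakened host factor could produce this whole pattern. I need subsaturating wells with and without 100 nM GASP1 to block GDF11 selectively. I'll convert each score to standard equivalents, then report the difference times the dilution. I have little evidence about background in this setup, so I'll acidify a matched empty-vector purification and see whether it explains the leftover translocation. I'll also give unacidified complex to cells expressing its activating protease, TLL2, where GASP1 should prevent the response.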